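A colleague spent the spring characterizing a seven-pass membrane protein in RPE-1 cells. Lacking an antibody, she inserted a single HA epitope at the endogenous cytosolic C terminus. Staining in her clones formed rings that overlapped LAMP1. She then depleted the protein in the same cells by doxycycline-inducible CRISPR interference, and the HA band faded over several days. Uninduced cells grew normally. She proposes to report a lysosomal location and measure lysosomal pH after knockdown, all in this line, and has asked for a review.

Images like these arise when an antibody detects a tag wherever the tagged protein has ended up, so their meaning depends on what was attached. When depletion relies on a fused degron, the cassette adds around 10 kDa or more and may leave most of a multipass protein in the endoplasmic reticulum or Golgi. Growth can remain normal. The evidence for this is narrow, but it justifies locating an unfamiliar protein in a separate line with only a small epitope.

Here the protein carries just one HA, about 1 kDa. CRISPR interference acts on transcription and adds nothing to the protein. She is therefore already imaging the appropriate line, and she should continue with it as follows.

1. Stain uninduced cells for HA and LAMP1, with untagged parental cells processed alongside to establish background. Include endosomal, Golgi and endoplasmic reticulum markers to distinguish neighboring compartments.
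2. For each cell, divide the background-subtracted HA signal inside each marker mask by the whole-cell signal. Report the spread among clones, and look at different cell-cycle stages in case the pattern changes.
3. Blot a doxycycline time course and choose the earliest day with strong depletion. Confirm that the rings fade too, which ties the staining to the targeted gene.
4. Measure pH on that day with a calibrated ratiometric probe. Compare induced cells with uninduced cells and with doxycycline-treated cells carrying a non-targeting guide.
5. Confirm any change with a second guide or by rescue with a cDNA driven by another promoter. Because knockdown takes days, allow for indirect effects when interpreting it.

The report should state that the location was determined with an endogenous HA tag. Her design is sound, and she can start the pH work without building another knock-in.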